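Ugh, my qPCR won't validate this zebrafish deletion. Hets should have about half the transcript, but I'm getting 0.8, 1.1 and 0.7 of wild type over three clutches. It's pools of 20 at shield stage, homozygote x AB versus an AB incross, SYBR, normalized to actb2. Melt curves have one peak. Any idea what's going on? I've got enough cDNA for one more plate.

My best bet is that the deletion is fine and the 50% expectation is off. Your mean is about 0.87, and three variable clutches can't pin that down well.

1. Maternal RNA may mask the difference. It can persist at shield, so if the mothers were AB, both groups started with a full supply. Use homozygous mothers or collect at 24 hours or later.
2. Your primers may detect the mutant transcript. Deletion alleles are often still transcribed and can escape decay, so put at least one primer inside the deleted sequence.
3. Normalization noise may hide it. Twofold is only one cycle, and expression changes quickly around shield, so stage tightly and add a second reference such as eef1a1l1 or rpl13a.

Before using the plate, check the cross direction and map your primers against the deletion. If the mothers were AB and the gene is maternally deposited, save the plate and collect again. Otherwise, run all samples in triplicate with primers inside the deletion, both references, and no-template controls, plus no-RT controls if you have RNA left. Test primer efficiency on spare wild-type cDNA first.

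To validate the deletion itself, sequence a genomic PCR product across the junction. RT-PCR on homozygous tissue expressing the gene is also much clearer, since the deleted region should be absent altogether.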